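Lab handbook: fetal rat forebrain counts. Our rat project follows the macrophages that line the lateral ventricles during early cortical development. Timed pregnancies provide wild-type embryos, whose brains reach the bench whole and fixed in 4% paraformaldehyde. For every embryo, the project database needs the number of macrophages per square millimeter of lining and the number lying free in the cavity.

1. Keep these brains off the cryostat. Surface cells can slip onto the slide, which distorts both numbers.
2. Cast each brain in agarose, ventricles closed, and vibratome at roughly 500 µm. Thick slices retain lining far from the blade.
3. **Immediately cover each slice with more agarose, drop by drop.** This matters most, because the cavity is now open and uncovered slices shed cells unevenly. Begin with 2–3% low-melting gel at about 37°C.
4. Rest a coverslip on top until set, then remove it. This leaves a flat covering.
5. Incubate the encased slice with CD206, Iba1 and ZO-1 antibodies to show macrophages and lining. Try one to three days, since penetration is slow.
6. Image by confocal where signal is uniform with depth, avoiding the disturbed cut faces. Enter attached cells per area and free cells separately.
7. Look for empty stretches, clusters and cells on the glass, since these suggest movement. Support for this procedure is slim and comes from mice, so pilot it at each rat age.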